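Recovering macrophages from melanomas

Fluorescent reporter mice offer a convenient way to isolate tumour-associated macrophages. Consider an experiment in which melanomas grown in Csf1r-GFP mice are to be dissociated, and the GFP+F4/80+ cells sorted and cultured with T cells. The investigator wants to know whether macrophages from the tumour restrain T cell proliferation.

Before sorting, stain a pilot digest for Ly6G, Ly6C and viability, and measure the Ly6G+ share of live GFP+F4/80+ cells. In vaccinia-infected mouse skin, Ly6G+ cells can carry both signals and look mostly mononuclear when enriched, so neither the gate nor microscopy guarantees macrophages. Melanomas may or may not behave alike, but a mixed culture would leave any suppression unassigned.

If Ly6G+ cells are scarce at the intended tumour stage, keep the original gate. If they are plentiful, sort them apart, label them by their markers, and test each fraction against T cells.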